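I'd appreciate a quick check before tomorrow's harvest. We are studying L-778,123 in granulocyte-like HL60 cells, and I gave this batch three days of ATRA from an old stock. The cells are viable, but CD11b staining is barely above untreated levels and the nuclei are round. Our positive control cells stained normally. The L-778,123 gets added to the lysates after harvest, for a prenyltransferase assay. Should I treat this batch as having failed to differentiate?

Dim CD11b and round nuclei arise when HL60 cells fail to differentiate, but also when differentiating cells are grown in L-778,123, which suppresses both features. That second case calls for mRNA measurements and a washout. Your inhibitor only ever meets lysates, so it cannot have affected the cells you stained. With the antibody working, the ordinary reading holds, and this batch has not differentiated adequately. Prepare fresh ATRA, protect it from light, and repeat the induction beside a vehicle control. Check surface CD11b and morphology as usual before harvesting.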